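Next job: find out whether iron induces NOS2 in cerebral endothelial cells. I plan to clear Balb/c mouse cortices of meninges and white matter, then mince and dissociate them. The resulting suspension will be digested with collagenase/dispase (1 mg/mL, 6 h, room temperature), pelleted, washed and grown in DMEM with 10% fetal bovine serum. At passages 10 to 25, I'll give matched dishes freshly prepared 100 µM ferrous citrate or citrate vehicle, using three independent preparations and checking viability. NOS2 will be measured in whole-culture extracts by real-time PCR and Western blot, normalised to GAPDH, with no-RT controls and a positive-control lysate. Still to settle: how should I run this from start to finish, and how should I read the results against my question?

Add endothelial purification and identity checks, and use much earlier passages. As planned, the experiment can show whether iron raises NOS2 in a cortex-derived culture, but cannot assign that response to endothelium.

Could other cells really supply the signal? Nothing in this isolation selects for vessels, so astrocytes, microglia, pericytes and fibroblasts all enter the dish. Ten or more passages in DMEM with serum are likely to favour pericytes, fibroblasts and glia over endothelium. Glia and pericytes can express NOS2 strongly, so even a minority could account for the whole increase. Vehicle dishes, GAPDH and repeat preparations cannot reveal which cells responded.

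Run it in this order:

1. Separate microvessels by spinning through roughly 20% BSA or dextran, digest them, and plate on collagen IV and fibronectin in endothelial growth medium.
2. Select with about 4 µg/mL puromycin for two days, or sort for CD31. Allow recovery and use passages 1 to 2.
3. Check each preparation for CD31 and claudin-5, and count cells positive for GFAP, Iba1 and PDGFRβ.
4. Treat matched dishes from all three preparations with iron or vehicle, including a cytokine-stimulated dish to confirm that NOS2 is inducible. Sample at about 6 and 24 hours and check viability.
5. Run the PCR and blots with the planned controls, confirming that GAPDH is stable and counting each preparation as one replicate. Co-stain parallel dishes for NOS2 and CD31.

A reproducible rise in transcript and the roughly 130 kDa protein, with NOS2 located in CD31-positive cells, supports endothelial induction. Staining confined to CD31-negative cells points to contaminants. No rise, despite a cytokine response, argues against induction by iron alone at this dose and these times.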